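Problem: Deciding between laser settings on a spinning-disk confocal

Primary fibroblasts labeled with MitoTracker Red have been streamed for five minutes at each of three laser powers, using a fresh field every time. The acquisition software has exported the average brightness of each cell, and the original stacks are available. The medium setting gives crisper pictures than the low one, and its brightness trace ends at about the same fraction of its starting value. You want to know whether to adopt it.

Likely cause: Similar traces can conceal very different amounts of mitochondrial label. Light-damaged mitochondria can release dye that collects in the endoplasmic reticulum (ER) and stays fluorescent. Because it is still inside the cell outline, the exported average overstates useful signal, sometimes climbs at first, and can favor a harsher setting. Subtracting cell-free background cannot remove it.

Remedy: Remeasure inside the mitochondria at every time point.

1. Open the original stacks, checking that frames were not individually rescaled and that cells were loaded alike.
2. Draw a fixed boundary around each cell and a background region nearby.
3. Duplicate the stack in Fiji, smooth it lightly, and apply Otsu with a new threshold for each image. Keep this rule for all powers. A single mask loses moving mitochondria, while a single threshold discards fading pixels and understates loss.
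4. View masks from the beginning, middle and end. If they capture ER or miss dim mitochondria, cut the curve there or repeat with an independent mitochondrial marker for segmentation.
5. From the unsmoothed stack, obtain mean intensities for the mask (M), cell (C), cytoplasm outside a slightly enlarged mask (O) and background (B).
6. Graph [M(n) − B(n)]/[M(1) − B(1)] against frame n, and overlay the same calculation for C. Record when mitochondrial signal has dropped 20% and how much finally remains.
7. Graph (O − B)/(M − B). An upward trend, early brightening, or a cell curve above the mitochondrial curve points to relocation. Verify it with line profiles in cells expressing an ER marker.
8. Measure full width at half maximum across mitochondria, noting when it reaches 125% of baseline. Confocal resolution can hide modest swelling.

Adopt medium power only if mitochondrial retention, stray signal and width all remain acceptable for the duration you need. The masking rule and ratio have not been formally validated, so see whether small threshold adjustments alter your choice.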